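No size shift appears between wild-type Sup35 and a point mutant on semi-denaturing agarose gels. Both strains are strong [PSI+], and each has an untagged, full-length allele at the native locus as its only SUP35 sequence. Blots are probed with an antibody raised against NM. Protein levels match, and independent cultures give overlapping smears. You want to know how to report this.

Check first what the cells express. A co-expressed, tagged NM fragment can hide a size shift, even as a single, mutation-matched copy under the native promoter. That situation calls for comparing strains without it. Your cells make only untagged, full-length Sup35, and the NM antibody is applied after electrophoresis, so you already have the deciding comparison.

Read the gel as usual. Compare lane profiles across the cultures and report that the mutation causes no detectable change in aggregate size under these conditions. No new strains are needed.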